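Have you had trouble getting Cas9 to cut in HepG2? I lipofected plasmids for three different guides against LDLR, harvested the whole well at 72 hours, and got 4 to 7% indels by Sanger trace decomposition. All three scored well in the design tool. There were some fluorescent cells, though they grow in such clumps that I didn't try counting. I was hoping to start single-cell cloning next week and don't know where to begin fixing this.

Poor delivery is the usual trouble with HepG2, and three guides giving similarly low numbers points that way. If only 10% of the cells took up plasmid, 4 to 7% indels across the well would mean good cutting in those cells. Those values are also near the noise floor of Sanger decomposition, so don't rank the guides yet.

The quickest test is also the fix. Repeat the transfection, dissociate at 48 hours with Accutase or TrypLE, pass through a 40 µm strainer, and sort the fluorescent cells with a 100 µm nozzle. That gives you the transfection efficiency and an enriched pool to genotype two or three days later. If the plasmid carries puromycin resistance, you can instead select for two to three days from 24 hours, usually at 1 to 2 µg/mL, with an untransfected well to confirm killing. To improve uptake, reverse transfect freshly dispersed cells with low-endotoxin DNA, since lipid complexes mostly reach the edges of clumps.

Include a validated guide, such as one against AAVS1. If it cuts well in enriched cells and yours don't, check your parental trace for variants at the target sites and try new guides. If it fails too, suspect the Cas9 vector. Should plasmid delivery stay poor, switch to nucleofecting Cas9 protein with synthetic guides, which generally works well in HepG2.

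I'd hold off cloning until a pool shows roughly 40% indels or better, even if that costs a week or two, because complete knockouts will be rare at present. Freeze some of that pool first. HepG2 cells grow poorly alone, so use collagen-coated plates and about 50% filtered conditioned medium, and allow three to four weeks. Check early that each well started from one cell, since clumps give mixed clones.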